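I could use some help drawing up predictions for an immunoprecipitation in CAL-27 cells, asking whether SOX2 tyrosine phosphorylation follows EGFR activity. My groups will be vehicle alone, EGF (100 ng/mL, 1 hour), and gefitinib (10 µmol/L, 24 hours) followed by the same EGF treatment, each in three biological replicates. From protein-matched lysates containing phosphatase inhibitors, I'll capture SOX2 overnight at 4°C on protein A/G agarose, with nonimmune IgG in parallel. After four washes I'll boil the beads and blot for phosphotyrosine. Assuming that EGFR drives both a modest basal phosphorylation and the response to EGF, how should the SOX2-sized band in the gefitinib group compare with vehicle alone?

Your comparison borrows from a method that works best on soluble proteins whose abundance stays constant during a brief treatment. SOX2 is a transcription factor with regulated turnover, and 24 hours of gefitinib is long enough to lower its level. Matching total lysate protein would not correct for that. The loss could plausibly be large enough to explain much of a weaker band, but it pushes in the same direction as reduced phosphorylation, so it affects your interpretation without reversing the prediction.

The method also relies on the target running clear of the antibody chains released by boiling. SOX2, at roughly 35 to 40 kDa, should resolve between the light and heavy chains, and your IgG lane will show any background there.

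On your assumption, the gefitinib plus EGF band should be weaker than vehicle alone, possibly near background, while EGF alone should give the strongest band. Gefitinib at 10 µmol/L should suppress basal EGFR activity as well as the EGF response, and 24 hours allows existing phosphate to turn over. Reprobe the precipitates for total SOX2 and compare phosphotyrosine to SOX2 ratios before attributing the drop to less phosphorylation per molecule.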